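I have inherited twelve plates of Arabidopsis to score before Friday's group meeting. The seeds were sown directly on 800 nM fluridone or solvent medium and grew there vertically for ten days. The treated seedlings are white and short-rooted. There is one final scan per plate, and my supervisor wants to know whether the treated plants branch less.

My first question is whether a single count per root will represent these plants fairly. It would not if they had grown normally and then been moved onto fluridone. In that design, the root already present gains laterals, apparently through a temporary auxin increase, while subsequent growth makes fewer. The two can cancel, so each stretch needs its own count over time.

These seeds germinated on the drug, however. No part of any root predates exposure, and there is no boundary to score around. Ordinary whole-root measurements will do.

I will count emerged laterals on every seedling and trace primary root length. For density, I will divide the count by the distance from the root–shoot junction to the youngest emerged lateral. Unbranched seedlings get a count of zero and an undefined density, and I will report how many there are. I will compare treatments using plates as replicates and show counts beside lengths. The conclusion will concern continuous fluridone exposure, since these plates cannot identify which carotenoid product matters.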